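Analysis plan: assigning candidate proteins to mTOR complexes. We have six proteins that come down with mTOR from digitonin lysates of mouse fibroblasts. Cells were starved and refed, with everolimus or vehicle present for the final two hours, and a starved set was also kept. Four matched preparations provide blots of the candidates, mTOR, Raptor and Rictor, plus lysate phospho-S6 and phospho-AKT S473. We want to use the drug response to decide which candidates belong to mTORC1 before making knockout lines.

Assigning every everolimus-sensitive candidate to mTORC1 could send mTORC2 partners into the wrong knockout project. Two hours of this drug can lower Rictor as well as Raptor in mTOR precipitates, even when phospho-AKT is unchanged. Selective signaling therefore cannot justify the assignment.

For each candidate, Raptor and Rictor, we will divide its signal by precipitated mTOR, then divide the drug ratio by the matched vehicle ratio. Rictor will be analyzed as an outcome and never used for normalization. The starved set will help separate a blocked refeeding increase from loss of existing association.

If both Raptor and Rictor fall, candidates that also fall will be labeled "drug-sensitive, complex unassigned." Assignment will instead rest on separate Raptor and Rictor immunoprecipitations from vehicle-treated cells, with IgG controls. Knockout work will wait for those results.

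Evidence for the early Rictor loss covers few conditions, so our own replicates will determine its size. We will describe any decrease as reduced recoverable association, since weakened complexes may separate during extraction.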